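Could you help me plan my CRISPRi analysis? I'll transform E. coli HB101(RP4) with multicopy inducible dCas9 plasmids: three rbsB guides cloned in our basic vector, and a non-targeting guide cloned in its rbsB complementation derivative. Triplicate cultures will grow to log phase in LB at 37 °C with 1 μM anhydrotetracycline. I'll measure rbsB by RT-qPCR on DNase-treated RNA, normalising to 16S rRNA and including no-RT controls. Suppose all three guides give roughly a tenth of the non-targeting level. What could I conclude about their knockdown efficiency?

You couldn't conclude that the guides give 90% knockdown, or even that they work, because your control has extra copies of the gene you are measuring.

Transformation and plasmid burden might shift rbsB expression a little, but that would largely cancel if all the strains carried the same backbone. Here, the non-targeting guide sits in the complementation derivative, which supplies rbsB on a multicopy plasmid. Assuming that copy is transcribed and your primers recognise it, the control's signal is chromosomal plus plasmid-derived mRNA, while the three test strains have only the chromosomal source.

That inflates the apparent knockdown, potentially by enough to explain the whole result. If the plasmid raises rbsB mRNA tenfold, three inactive guides would each give a tenth of the control level. If it only doubles it, the same result would mean 80% knockdown. Agreement among the guides doesn't distinguish these cases, since they share one denominator. Normalising to 16S corrects for RNA input, and DNase and no-RT controls address DNA carryover, but none of these removes real transcripts made from the plasmid.

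Clone the non-targeting guide into the basic vector, grow it alongside the others with the same 1 μM anhydrotetracycline, and calculate knockdown against that strain. If it then sits about tenfold above all three, you can report roughly 90% knockdown. Keep the complementation derivative for the rescue experiment.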